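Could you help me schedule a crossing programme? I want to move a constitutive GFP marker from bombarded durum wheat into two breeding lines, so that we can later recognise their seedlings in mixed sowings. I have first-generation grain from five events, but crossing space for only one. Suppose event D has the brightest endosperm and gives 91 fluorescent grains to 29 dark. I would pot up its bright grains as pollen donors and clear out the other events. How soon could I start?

Allow one extra week to choose the donor, and keep all five events meanwhile. Your marker has to show in seedlings, and those counts describe endosperm. In bombarded wheat, fluorescent grains can grow into dark seedlings, and an occasional event yields no fluorescent seedlings whatever. Even D's near-perfect 3:1 would not exclude that, and crossing from such an event could waste a generation.

Begin by germinating about 30 bright grains per event, with some dark grains and untransformed durum for comparison. Score the seedlings, keeping each event and grain class apart.

Favour an event whose bright grains all give fluorescent seedlings. Its grain can then be sorted by endosperm with spot checks. An event with a few dark seedlings is usable if you pick the donors by seedling fluorescence. Reject any that gives mostly dark seedlings, even if it is D.

While the donors grow, run a Southern blot if you want a simple insert, because events segregating 3:1 often carry several insertions.

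Pot up fluorescent seedlings from the best event as your pollen parents, and stagger sowings of the breeding lines to match their flowering.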